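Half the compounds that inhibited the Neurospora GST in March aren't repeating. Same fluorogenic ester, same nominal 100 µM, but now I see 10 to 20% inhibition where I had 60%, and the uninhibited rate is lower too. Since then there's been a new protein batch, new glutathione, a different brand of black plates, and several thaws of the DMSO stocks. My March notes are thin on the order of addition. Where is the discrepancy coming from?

My first suspect is a less active protein batch. Glutathione cleaves these esters on its own, so with weaker enzyme, more of the signal is background that no inhibitor can touch. Compare rates with and without enzyme, and recalculate inhibition after subtracting that blank. If it was already subtracted, or the other hits retain their full March potency, this explanation becomes much weaker.

In that case, suspect the DMSO stocks, which take up water with each thaw and can precipitate or degrade. That would explain why only some compounds fail, though not the lower control rate. Order of addition comes next, because slow or covalent inhibitors look stronger after preincubation, and glutathione added first can compete with them or consume them.

Take three failed compounds and one that still works, and compare old stocks with fresh solutions from solid. Test each with 15 minutes of enzyme preincubation before glutathione, and with no preincubation, always starting with ester. Include matched DMSO controls and blanks, plus March protein if any remains.

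Use fresh, neutralised glutathione, since an oxidised or acidic stock usually lowers the rate. If yours is a class A GST on methylumbelliferyl acetate, also retest without glutathione (2 µM enzyme, one hour, its own blank). It suppresses some of these enzymes, so a fresher stock could lower the rate and mask inhibitors. A product standard curve in both plate brands will show whether the drop is merely optical.

If nothing restores inhibition, the March hits may have been aggregates or impurities. Trust those that give a dose response from fresh solid in 0.01% Triton X-100 without quenching the product.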